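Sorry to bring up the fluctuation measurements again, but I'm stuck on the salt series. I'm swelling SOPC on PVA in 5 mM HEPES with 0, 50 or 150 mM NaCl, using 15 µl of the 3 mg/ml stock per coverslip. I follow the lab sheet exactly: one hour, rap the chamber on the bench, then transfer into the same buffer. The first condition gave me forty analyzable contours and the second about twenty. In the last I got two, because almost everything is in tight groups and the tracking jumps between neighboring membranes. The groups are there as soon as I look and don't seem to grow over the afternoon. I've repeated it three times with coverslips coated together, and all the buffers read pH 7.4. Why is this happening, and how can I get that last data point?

Most likely the rap is knocking whole groups off the PVA. In low salt, vesicles grow as separate, closed spheres that tapping frees singly. Around 150 mM NaCl they tend to grow as crowded hemispheres attached to the film, so the same rap releases clusters. That fits both the salt trend and the groups being there from the start, and your heavy film adds to the crowding. Salt may act by changing membrane stiffness and bilayer spacing, but the mechanism is uncertain.

I'd first change the handling, which keeps your membrane composition the same:

1. Spread less lipid, so the vesicles grow apart. You use 45 µg now, and about 5 µg over a 22 mm circle is a good start. The best load for SOPC may differ, so try 5 and 10 µl of a 1 mg/ml dilution on separate coverslips.
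2. Swell for the usual hour, then focus on the film and a few micrometers above it to check for crowded domes. Skip the rap and gently pipette 200 µl up and down just above the surface, then collect with a cut tip. Don't sonicate, which gives smaller vesicles with internal tubules.
3. Dilute immediately, about fivefold, into the same buffer, and image on casein-blocked, rinsed glass. Pool several coverslips if necessary, since sparse singles are all you need.
4. If the singles look tense, raise the outside osmolarity by about 5%. Do this after diluting, because floppy vesicles adhere more readily.

To check whether salt is also making them sticky, dilute a clumped sample tenfold into salt-free glucose of matching osmolarity. Groups that separate were held by reversible adhesion. Those that persist are probably connected, and have to be prevented during growth and harvest.

If you still get too few, swell in matched sucrose (about 280 mM, with your HEPES) and dilute into the saline. That puts salt only outside, so it isn't equivalent to your other points. Alternatively, 1 to 2 mol% PEG lipid may keep them apart with salt on both sides, but it can change the bending rigidity. Either fallback means repeating the series.

Even if the thinner film works, run one salt-free sample the same way. If its rigidity matches your earlier value, you have good grounds to keep the data you already have.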